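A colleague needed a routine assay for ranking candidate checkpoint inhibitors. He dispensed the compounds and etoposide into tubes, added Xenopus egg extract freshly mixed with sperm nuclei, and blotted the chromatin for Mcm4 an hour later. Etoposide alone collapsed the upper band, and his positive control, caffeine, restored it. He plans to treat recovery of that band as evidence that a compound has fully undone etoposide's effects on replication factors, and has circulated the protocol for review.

Add etoposide about 30 minutes after the sperm, and validate the readout again before ranking compounds. In the current protocol, the drug catches topoisomerase II loading onto decondensing chromatin. Nuclei remain small and carry less Cdc7, which caffeine does not correct. Since Cdc7 usually outpaces checkpoint-recruited PP1, the collapsed band probably reflects both too little kinase and increased dephosphorylation. A compound could restore it while leaving the Cdc7 defect untouched.

I suggest this validation.

1. Incubate sperm in extract at 23 °C and look for formed nuclei before adding 300 µM etoposide or vehicle. Tune the delay for each batch, as replication begins soon after assembly.
2. Set up dosing at 0, 15 and 30 minutes, each with and without 5 mM caffeine. Isolate chromatin at 40, 60 and 90 minutes from sperm addition.
3. Size the nuclei and blot for topoisomerase II, Cdc7, Mcm4 and PP1. Establish independently that the latest dose activates the checkpoint.
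4. Divide each Mcm4 band into upper and lower halves of equal height, and score 100 × upper signal / total signal.
5. Evaluate rescue of Cdc7 and Mcm4 separately, and report two effects if only Mcm4 recovers.

Late dosing will probably leave the shift normal, giving the compounds nothing to rescue. For a usable assay with intact nuclei, combine 100 µM aphidicolin with enough of the Cdc7 inhibitor PHA-767491 to reduce the shift only partly on its own, titrating around 0.75 µM. Together they should remove nearly all of the shift in a caffeine-reversible way. Even then, recovery does not prove that replication has resumed. Blocking PP1 with 1.2 µM inhibitor-2 restores the shift under etoposide without restoring replication.

The evidence on timing is qualitative and other groups' results are mixed, so he should rely on his own timing series. The rule is untested in intact cells and preformed nuclei.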